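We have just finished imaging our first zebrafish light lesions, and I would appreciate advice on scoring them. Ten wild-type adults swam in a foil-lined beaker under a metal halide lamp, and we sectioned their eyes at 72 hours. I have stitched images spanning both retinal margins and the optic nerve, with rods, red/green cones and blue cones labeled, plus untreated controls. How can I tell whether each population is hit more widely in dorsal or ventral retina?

In zebrafish, the optic nerve exits well ventral of the retina's center. Using it as your divider puts the central strip of light damage on the dorsal side, which can make a mostly ventral rod lesion look dorsal.

Measure along the retina's full curve in each image and mark the halfway point. Locate each population's lesion borders against your controls, then measure how much of that lesion falls on each side of the mark. Report those lengths as percentages of half the curve, paired by fish, and keep your three populations separate.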